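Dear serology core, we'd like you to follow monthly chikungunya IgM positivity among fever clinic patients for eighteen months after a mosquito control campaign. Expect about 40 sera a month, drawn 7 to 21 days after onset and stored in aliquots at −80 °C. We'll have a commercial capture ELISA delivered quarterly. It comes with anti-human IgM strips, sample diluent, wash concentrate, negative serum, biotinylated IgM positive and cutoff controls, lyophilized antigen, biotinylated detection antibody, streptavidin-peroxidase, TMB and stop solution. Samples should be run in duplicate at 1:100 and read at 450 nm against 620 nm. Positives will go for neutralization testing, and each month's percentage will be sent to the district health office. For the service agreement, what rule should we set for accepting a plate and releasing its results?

The usual rule would accept a plate when the kit's negative, cutoff and positive controls meet their limits. Sampling at 7 to 21 days suits IgM detection, frozen aliquots limit deterioration, and the capture format reduces IgG competition, so none of these calls for more. Neutralization addresses cross-reactive positives, but it never examines the negatives.

What matters, then, is whether the controls fail when patient results would. Excess conjugate or poor washing raises background, which the negative serum should reveal. Too little active antigen or detection antibody lowers patient signals, because patient IgM needs both to recruit streptavidin-peroxidase. The positive and cutoff controls, however, are themselves biotinylated IgM. As described, they can bind the strip and recruit the enzyme directly, so they would develop colour even with the antigen omitted.

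A plate could therefore pass while missing true positives. Nothing shows that the reagents will fail, but across six deliveries and repeated antigen reconstitutions, an unnoticed loss of sensitivity could look just like successful mosquito control. A native positive serum tests the missing steps. A very strong one could stay saturated despite partial loss, while a borderline one would reject good plates by chance, so about two to three times the cutoff is appropriate.

The gap in the kit controls follows with high confidence from their description. The agreement should release results only when the manufacturer's criteria are met and an unlabelled, confirmed chikungunya IgM positive human serum, run in duplicate at 1:100 on every plate, reads positive and within its established range. Set that range beforehand from repeated runs, for example as the mean ratio to cutoff plus or minus three standard deviations, and freeze enough single-use aliquots to carry the same serum through all eighteen months. If either requirement fails, the plate is repeated after the fault is corrected, before any of its results enter the district's percentage.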